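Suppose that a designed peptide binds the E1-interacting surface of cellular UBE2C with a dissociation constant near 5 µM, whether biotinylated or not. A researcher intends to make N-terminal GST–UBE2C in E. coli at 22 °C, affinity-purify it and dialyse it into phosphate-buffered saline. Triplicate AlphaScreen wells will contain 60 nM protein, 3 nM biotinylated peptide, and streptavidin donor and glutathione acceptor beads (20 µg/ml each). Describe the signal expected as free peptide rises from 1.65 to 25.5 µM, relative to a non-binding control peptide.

The signal arises when biotinylated peptide on donor beads binds GST–UBE2C on acceptor beads. Both partners are far below the 5 µM dissociation constant, so only about 1% of the tracer would be bound in solution, roughly 35 pM. That is workable in AlphaScreen because each bead carries many binding partners and the signal is strongly amplified. These concentrations should not overload the beads, and dialysis removes the glutathione from elution that would otherwise compete for capture.

One concern is that GST could obstruct or misfold UBE2C. The E1-binding surface includes the first helix of the catalytic core, but UBE2C has a flexible N-terminal extension of nearly 30 residues that separates this helix from the tag. The compact E2 fold also generally expresses well in bacteria at reduced temperature. The assay requires only an accessible binding surface, so even impaired ubiquitin transfer would not alter the competition. The tag would have to weaken peptide binding severalfold to change the picture, which is unlikely with this spacing.

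A second concern is avidity, since multiple contacts between beads, helped by GST dimerisation, can shift the midpoint and steepness of the curve. The individual contacts are weak and should exchange rapidly, however, and free peptide at five times the dissociation constant will occupy most sites. Avidity therefore limits how precisely affinity can be inferred without being likely to hide the competition.

With negligible depletion, the fraction of specific signal remaining is approximately 1/(1 + [peptide]/Kd). The signal should therefore fall progressively, from roughly 75% of the control at 1.65 µM, through 50% near 5 µM, to roughly 16% at 25.5 µM, after background subtraction. The non-binding peptide should give an essentially flat response, and the binder's highest concentration should still leave some signal above background.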